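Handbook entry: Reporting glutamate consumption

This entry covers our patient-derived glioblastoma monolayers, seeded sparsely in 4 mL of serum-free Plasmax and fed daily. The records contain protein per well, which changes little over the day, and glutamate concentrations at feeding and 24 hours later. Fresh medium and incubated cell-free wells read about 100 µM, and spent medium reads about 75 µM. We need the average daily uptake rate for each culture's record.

An endpoint measures average uptake provided that glutamate remains available. Established glioblastoma monolayers can clear 100 µM in about 3 hours and spend 21 near zero, so their endpoints reflect supply and earlier sampling is necessary.

1. Check each spent value, because clearance varies between laboratories. Here three quarters remains, so the ordinary calculation holds.
2. Divide the 25 µM loss by 24 hours, since glutamate was available throughout.
3. Multiply by 4 mL and divide by protein in mg to make wells comparable. Report net uptake in nmol per hour per mg.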